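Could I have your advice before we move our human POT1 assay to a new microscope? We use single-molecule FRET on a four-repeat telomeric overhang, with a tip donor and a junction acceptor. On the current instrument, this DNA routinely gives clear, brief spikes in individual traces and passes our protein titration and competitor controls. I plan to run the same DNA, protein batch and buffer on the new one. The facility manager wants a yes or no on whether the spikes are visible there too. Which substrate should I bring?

Most people would reach for the DNA they already use, and that is the right choice here.

Label position becomes a concern when you need larger swings or want to judge the extent of motion. For human POT1 on four repeats, an acceptor 4.5 base pairs inside the duplex gives roughly twice the largest upward swings of a junction acceptor. Pooled histograms are a separate trap, since they make this moving complex look still.

Neither affects your job. You already read individual traces, your junction label already shows the spikes, and you only need to see them again. Keeping the sample the same also makes this a fair test of the instrument.

Load POT1 as usual, rinse out the free protein and record at 100 ms per frame, which resolves these subsecond events. Look through a few hundred traces for the familiar rise in acceptor intensity paired with a fall in donor intensity. If it is there, tell the manager yes. Bring your junction-labeled stock and run the usual protocol.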